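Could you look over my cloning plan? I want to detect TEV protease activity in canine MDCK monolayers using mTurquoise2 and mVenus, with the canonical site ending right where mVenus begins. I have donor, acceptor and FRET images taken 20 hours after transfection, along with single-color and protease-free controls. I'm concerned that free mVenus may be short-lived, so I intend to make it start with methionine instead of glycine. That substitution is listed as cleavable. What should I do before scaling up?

Hold off on the substitution and build a spacer version. A site directly against a folded domain can be mostly uncut after 20 hours, probably through poor access. Under those conditions, a methionine that works in a purified digest can all but eliminate cleavage.

1. Find out how much is being cut now. Correct your images for bleed-through and direct acceptor excitation, and obtain FRET efficiency E for each cell. Calculate R = E(with protease)/E(without protease). About 1 − R is cleaved. Regard substantial remaining FRET as intact reporter unless you can show otherwise.

2. Vary the amount of protease plasmid. If R is still dropping as the dose rises and differs widely among cells, you have not reached a plateau. For first-order cleavage, a variant with relative rate f leaves R^f. Using a very rough f of 0.1 for methionine, an R of 0.7 would become about 0.96.

3. Keep glycine at P1′, the position after the cut, and add a charged spacer of about ten residues between the site and mVenus. A FLAG epitope is a reasonable basis. This change matters most, since it can give almost complete cleavage with severalfold less protease plasmid. Compare both constructs at the same subsaturating dose, because saturation conceals differences.

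4. Follow the calibrated donor-to-acceptor ratio. A rise from one toward two suggests loss of released mVenus, and a proteasome inhibitor can test the cause. The spacer can hold this ratio near one, so you may have no need for methionine.

5. Scale up once a modest dose gives R near zero, tight agreement among cells and a ratio near one.

This advice has a narrow basis in HeLa cells, so confirm it in MDCK. It is unclear whether the spacer acts through charge or distance, the proteasome's role is tentative, and methionine combined with a spacer is untested.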